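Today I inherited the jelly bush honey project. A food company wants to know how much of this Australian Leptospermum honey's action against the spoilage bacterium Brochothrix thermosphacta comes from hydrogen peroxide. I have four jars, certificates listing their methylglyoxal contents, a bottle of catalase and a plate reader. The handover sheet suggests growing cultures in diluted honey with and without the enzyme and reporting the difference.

What would that difference contain? Peroxide removal, certainly, but catalase can also partly relieve inhibition by methylglyoxal (MGO) alone. I could end up crediting peroxide with MGO's work. The mechanism is unsettled and there is no established correction factor, so I must measure the effect in my own organism.

I need artificial honey matching each certificate's MGO, run with and without catalase beside the jars at 1–32% w/v. I'll keep broth, catalase-only and sugar-only wells too.

Final OD would hide cultures that start late and catch up. I'll record for 24 hours, time the crossing of 10% of the untreated maximum blank-corrected OD, and subtract the corresponding broth control's time. Wells that never cross stay out of the arithmetic.

If catalase saves P hours in honey and R hours in its MGO match, peroxide's share is roughly (P − R)/D to P/D, where D is honey's delay without enzyme. That range is unvalidated, so I'll check it against a peroxide assay. If growth proves all-or-nothing, I'll compare minimum inhibitory concentrations instead.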